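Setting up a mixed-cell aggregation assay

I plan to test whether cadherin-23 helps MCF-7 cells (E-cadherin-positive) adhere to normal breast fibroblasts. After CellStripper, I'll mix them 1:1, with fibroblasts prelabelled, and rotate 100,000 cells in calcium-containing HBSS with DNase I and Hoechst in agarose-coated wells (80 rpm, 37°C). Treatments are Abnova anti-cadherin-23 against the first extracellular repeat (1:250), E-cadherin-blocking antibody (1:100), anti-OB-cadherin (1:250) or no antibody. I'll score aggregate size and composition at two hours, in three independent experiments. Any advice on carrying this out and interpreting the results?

Your preparation suits the question, since non-enzymatic detachment preserves cadherins, calcium restores their binding, and agarose prevents attachment to the well. Check for single cells at time zero, because leftover MCF-7 clumps would resemble homotypic aggregation, and include magnesium for the DNase.

Antibody binding does not guarantee blockade. The first repeat is a sensible target, but a negative result would be weak evidence without knockdown. Conversely, antibody or its diluent could affect aggregation nonspecifically. That is unlikely to mimic a selective loss of mixed contacts at these dilutions, but matched non-immune IgG or serum is an easy check. Keep the antibodies present throughout.

Composition also needs care, because blocking E-cadherin can free MCF-7 cells and change mixing indirectly. Score the fraction of cells in MCF-7-only, fibroblast-only and mixed aggregates, alongside size and single cells, and include a calcium-free baseline.

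I would go ahead. Expect E-cadherin blockade mainly to reduce MCF-7 cohesion, and anti-OB-cadherin, if it blocks, mainly to reduce fibroblast cohesion. Fewer mixed aggregates with anti-cadherin-23 than with control antibody would support a role in adhesion between the two types, especially if homotypic aggregates persist. Knockdown in each cell type would then show which partner needs it.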